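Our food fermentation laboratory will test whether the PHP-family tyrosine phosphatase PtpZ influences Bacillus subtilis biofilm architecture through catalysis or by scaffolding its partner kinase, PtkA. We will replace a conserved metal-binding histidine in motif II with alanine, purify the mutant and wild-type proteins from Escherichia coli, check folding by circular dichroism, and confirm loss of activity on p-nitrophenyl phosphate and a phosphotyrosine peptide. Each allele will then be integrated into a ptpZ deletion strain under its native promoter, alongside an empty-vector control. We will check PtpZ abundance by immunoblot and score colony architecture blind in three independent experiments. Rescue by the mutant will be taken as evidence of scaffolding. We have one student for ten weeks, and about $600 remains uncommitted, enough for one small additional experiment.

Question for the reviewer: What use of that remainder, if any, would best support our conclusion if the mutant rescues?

Rescue would support scaffolding only if the mutant is inactive inside the colony, yet its inactivity will be established with protein purified from E. coli. Removing one histidine from a site with several metal ligands may weaken binding without destroying the catalytic machinery. Such a protein could lose its metal during purification and appear dead on both substrates, then regain it in B. subtilis, particularly since common biofilm media are supplemented with manganese. Even a small fraction of normal activity might suffice over several days of growth.

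The planned controls would not reveal this. Circular dichroism makes gross misfolding unlikely but says little about metal occupancy, and both activity assays use the same purified material. Other concerns are well covered. The native promoter and immunoblot address rescue through overproduction, the empty vector accounts for integration effects, and blind, repeated scoring guards against wishful reading of wrinkles.

A second mutant would take cloning time and could carry the same ambiguity. A binding assay might show that PtpZ contacts PtkA, but a phosphatase acting on that kinase would be expected to do so too. It is more informative to ask whether phosphate remains on PtpZ's targets in the rescued cells. If the mutant is inactive there, bands that accumulate in the deletion strain should stay elevated even as architecture returns to normal. That would be good evidence for a noncatalytic role, although scaffolding of PtkA specifically would remain an interpretation. If the bands fall toward wild-type levels, residual catalysis remains a live explanation and the claim should be withheld.

I recommend spending the remainder on an antiphosphotyrosine immunoblot of the wild-type complement, mutant complement and empty-vector strains, harvested from the same medium and at the same age as the scored colonies. I am fairly confident this is the best use of the money, since it needs one antibody and no new strains. Lyse the cells rapidly under denaturing conditions so that phosphorylation cannot change in the extract, and interpret only bands that clearly distinguish the empty vector from the wild-type complement.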